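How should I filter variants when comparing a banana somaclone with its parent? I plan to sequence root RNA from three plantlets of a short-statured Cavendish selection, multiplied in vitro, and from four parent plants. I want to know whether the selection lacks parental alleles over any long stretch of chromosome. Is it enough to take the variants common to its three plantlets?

Best answer: No. Plantlets of a cultured banana line can differ in their megabase-scale allele losses, and a single plant can be chimeric. One sample retaining the alleles removes a loss from your list, even if roughly nine plantlets in ten carry it. Save that filter for point markers.

Take sites heterozygous in all four parent plants and plot where each plantlet, separately, turns homozygous. Keep clusters covering neighboring genes, even from one plantlet. Then genotype DNA from dozens of plants, including leaves, stem, rhizome and roots from a few.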